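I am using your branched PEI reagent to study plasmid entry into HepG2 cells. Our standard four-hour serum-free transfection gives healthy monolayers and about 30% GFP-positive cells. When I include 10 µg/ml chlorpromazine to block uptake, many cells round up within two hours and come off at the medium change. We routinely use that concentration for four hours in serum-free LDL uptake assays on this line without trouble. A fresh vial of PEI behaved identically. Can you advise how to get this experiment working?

The likeliest cause is combined toxicity. PEI and chlorpromazine both disturb membranes, so doses tolerated separately can be damaging together, and another vial is unlikely to help.

1. Test 0, 2.5, 5 and 10 µg/ml chlorpromazine against full, half and no polyplex, keeping the PEI:DNA ratio constant. Measure LDH release before changing the medium.
2. Shorten the exposure to a 30-minute pretreatment followed by one hour with polyplexes and drug. Confirm that your chosen conditions still block LDL uptake.
3. If toxicity persists, lower the PEI:DNA ratio in all groups, since free PEI causes much of the damage.
4. If cells detach with little LDH release, use collagen-coated wells at 70 to 80% confluence and change the medium gently.

With the shorter pulse, I would measure entry using fluorescently labelled plasmid, a heparin wash to reduce surface binding, and a viability dye. Include a 4°C binding control. GFP also depends on endosomal escape and cell health, so a fall need not mean less uptake.

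If no dose blocks LDL while sparing the cells, use clathrin heavy chain siRNA, delivered with a lipid reagent 48 to 72 hours beforehand. Expect partial inhibition, as PEI polyplexes use several entry routes.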